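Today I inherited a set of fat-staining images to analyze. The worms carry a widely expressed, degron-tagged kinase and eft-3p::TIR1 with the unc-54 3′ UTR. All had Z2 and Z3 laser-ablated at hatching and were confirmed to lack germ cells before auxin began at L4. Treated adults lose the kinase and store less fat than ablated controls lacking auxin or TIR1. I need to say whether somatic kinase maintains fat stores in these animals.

First I ask whether any germline kinase was there to lose during treatment. With an intact germ line, this driver can deplete tagged protein in germ cells too, making a somatic claim unsafe. That varies between labs, so I would check germ cell fluorescence in intact worms. These animals had no germ cells when auxin started, so that explanation is excluded. I'll quantify staining against both ablated controls as usual, and report that somatic kinase supports fat storage in worms lacking a germ line.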